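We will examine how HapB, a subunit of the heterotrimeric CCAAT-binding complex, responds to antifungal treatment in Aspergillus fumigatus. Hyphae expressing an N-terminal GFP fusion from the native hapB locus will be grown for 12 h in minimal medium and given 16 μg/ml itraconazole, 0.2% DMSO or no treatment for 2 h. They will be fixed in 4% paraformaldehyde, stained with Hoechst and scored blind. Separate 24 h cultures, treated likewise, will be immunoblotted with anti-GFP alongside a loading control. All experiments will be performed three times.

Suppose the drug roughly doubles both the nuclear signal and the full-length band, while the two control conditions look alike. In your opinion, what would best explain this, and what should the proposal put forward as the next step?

A brighter nucleus could mean either that existing HapB has moved there or that the hyphae contain more HapB, and the immunoblot helps to distinguish these. Redistribution alone would leave the band in a total extract unchanged. Here the band and the nuclear signal rise by about the same factor, so there is no need to invoke a change in import. Because the increase is in the full-length fusion, free GFP is an unlikely explanation, and the agreement between untreated and DMSO cultures excludes the solvent.

I considered whether the different culture ages weaken this comparison. To mislead us, the drug would have to cause only relocation at 12 h and a coincidentally similar rise in abundance at 24 h. Each assay has its own age-matched controls and the same 2 h exposure, so a single response at both ages is much more economical.

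The open question is how the extra protein arises. Two hours is enough for increased transcription or translation to double a protein, and slower degradation could do so if HapB normally turns over fairly quickly. Itraconazole inhibits ergosterol synthesis, and the CCAAT-binding complex regulates genes in that pathway, including cyp51A, so a response is biologically reasonable, although these measurements do not identify its mechanism.

The best explanation is that itraconazole increases HapB abundance, with the additional protein accumulating in the nucleus. The proposal should next distinguish increased synthesis from slower degradation, using RT-qPCR for hapB over the 2 h treatment and a cycloheximide chase of GFP-HapB with drug or DMSO, each normalised to its own starting level. More transcript would point to regulation at the mRNA level, a longer protein half-life to stabilisation, and a change in neither to increased translation.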